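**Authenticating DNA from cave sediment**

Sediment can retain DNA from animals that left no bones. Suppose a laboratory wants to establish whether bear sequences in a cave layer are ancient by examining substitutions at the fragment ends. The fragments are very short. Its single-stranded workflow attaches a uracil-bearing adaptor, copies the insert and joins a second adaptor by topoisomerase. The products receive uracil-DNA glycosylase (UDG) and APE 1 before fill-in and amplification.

Uracil occurs here in both the adaptor and the evidence of age. The enzymes intended to destroy adaptor dimers therefore also cut bear DNA at deaminated cytosines. Prior copying is no guarantee of safety, since the copy is finished only after digestion. The 3′ C-to-T rise can vanish from a library whose 5′ rise, yield and mapping rate are unremarkable.

The solution is to substitute dSpacer, a stable abasic analogue, for the uracil near the adaptor's 5′ end and to leave out both enzymes. The adaptor should be short, HPLC-purified and 5′-phosphorylated. Copying and amplification require a uracil-tolerant polymerase, and the nick is filled at 72°C for five minutes before the first PCR denaturation. Shallow sequencing should then reveal C-to-T increasing towards each terminus.

Very poor sediment extracts may still give dimers, which dSpacer restrains less strongly than digestion does. A dilution series locates that limit, and a blank tests suppression without enzymes. The signal loss is documented only narrowly, so other workflows should be checked with digested and undigested aliquots.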